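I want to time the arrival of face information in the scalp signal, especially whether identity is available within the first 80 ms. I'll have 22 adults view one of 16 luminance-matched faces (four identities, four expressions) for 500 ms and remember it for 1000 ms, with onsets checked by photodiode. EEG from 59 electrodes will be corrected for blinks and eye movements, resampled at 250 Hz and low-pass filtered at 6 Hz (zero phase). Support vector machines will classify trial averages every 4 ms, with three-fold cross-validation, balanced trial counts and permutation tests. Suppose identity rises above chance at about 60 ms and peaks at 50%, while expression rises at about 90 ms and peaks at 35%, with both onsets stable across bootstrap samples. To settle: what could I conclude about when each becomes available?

The limiting step is the 6 Hz filter. Its impulse response has a central lobe very roughly 150 ms wide, and zero-phase filtering spreads activity backwards as well as forwards. A difference that really begins at 110 ms could therefore be decodable at 60 ms. Classifying every 4 ms doesn't restore the lost resolution.

Both curves share the filter, but that doesn't protect their order. Identity is the stronger signal, so its smeared leading edge can cross threshold sooner even if both begin together, which could explain the whole 30 ms gap. Bootstrapping and permutation tests use the same smeared data, so a biased onset can be both stable and significant.

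I should reanalyse the unsmoothed recordings with a much higher cutoff or a causal filter, allowing for its delay, and compare onsets at matched decoding strength.

For now, I can conclude that both are decodable, identity more strongly. I cannot conclude that identity is available within 80 ms, that expression arrives at 90 ms, or that identity comes first.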